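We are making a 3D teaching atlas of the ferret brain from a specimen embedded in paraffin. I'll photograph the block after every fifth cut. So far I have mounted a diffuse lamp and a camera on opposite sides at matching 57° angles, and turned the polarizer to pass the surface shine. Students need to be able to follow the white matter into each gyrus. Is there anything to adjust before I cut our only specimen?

Move the lamp a few degrees upward and point it back at the block, keeping the camera and polarizer as they are. Perfect Brewster alignment tends to give you prominent knife scratches and washed-out anatomy.

On a face containing cortex and white matter, increase the offset gradually. Back off if uncut gyri become visible through the wax, and secure the lamp at the clearest remaining position, even with some scratches showing. Label tissues by location, because their brightness can flip. Experience is limited to a few brain blocks, so confirm your boundaries against a stained section.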